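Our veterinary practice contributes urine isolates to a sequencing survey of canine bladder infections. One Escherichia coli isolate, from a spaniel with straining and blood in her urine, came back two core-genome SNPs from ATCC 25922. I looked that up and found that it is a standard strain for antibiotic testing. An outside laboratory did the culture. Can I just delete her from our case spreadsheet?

Keep her as a provisional case unless independent evidence shows contamination. A match cannot establish origin, since descendants of at least one control, Salmonella ATCC 14028, circulate with core genomes indistinguishable from stocks. Whether your strain does needs checking, so look for verified matches from laboratories that do not use it. Ask everyone who processed her sample whether they handled that control alongside it, review her exposures, and have fresh urine cultured elsewhere. Engineered markers would indicate laboratory origin, and newly acquired natural plasmids or prophages would favour circulation, but finding neither proves nothing.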